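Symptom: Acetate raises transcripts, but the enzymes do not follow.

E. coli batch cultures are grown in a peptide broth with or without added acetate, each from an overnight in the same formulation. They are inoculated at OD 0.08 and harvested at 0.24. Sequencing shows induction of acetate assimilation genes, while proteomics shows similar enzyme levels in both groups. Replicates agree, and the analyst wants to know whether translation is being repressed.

Stable proteins are lost mainly through growth, whereas bacterial mRNA is replaced in minutes. After 1.6 doublings, the overnight still shapes the proteome.

Possible cause: Untreated overnights can excrete acetate and induce these enzymes, perhaps beyond the levels in supplemented overnights. Neither matching formulations nor a missing RpoS signature excludes this.

Check: Above all, measure the enzymes in both inocula. Express the treated level, T, and control level, C, relative to steadily growing controls. Compare the observed protein ratio with [fT + (1 − f)r] / [fC + (1 − f)], where r is the mRNA ratio, assumed constant, and f is starting over harvest density, here one third. Look for abundant control protein alongside scarce mRNA, and allow for compression if isobaric labels were used.

Remedy: Repeat with more than log2[(C − 1)/0.1] doublings, ideally from exponential precultures, to bring the control's excess under 10%. Until then, report the discrepancy and doubling count, calling carryover plausible but unproven. Suspect post-transcriptional control if the enzymes are unstable, the inocula cannot explain the gap, or dilution fails to close it.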